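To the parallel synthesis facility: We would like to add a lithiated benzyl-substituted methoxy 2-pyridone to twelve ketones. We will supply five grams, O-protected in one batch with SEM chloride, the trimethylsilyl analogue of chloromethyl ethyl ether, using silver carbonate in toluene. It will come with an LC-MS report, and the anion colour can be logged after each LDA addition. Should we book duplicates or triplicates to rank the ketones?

Reply: All your reactions will inherit one structural assumption, drawn from a rule for a different family of electrophiles. Where two atoms compete for a reagent, moving to another family can switch the outcome, and replication merely repeats the consequences.

The assumption here is that silver will steer SEM chloride to oxygen as it does simple alkyl halides. If it goes to nitrogen, LC-MS will not tell you, and twelve usable ketones might all be scored as unreactive.

Our reason for doubt is chloromethyl ethyl ether itself. With methoxy pyridones it can give purely N-protected material under silver conditions, and mostly that in less polar solvents, probably because of its oxocarbenium character. Such material can show the expected anion colour and yield no adduct, so the colour log offers no assurance. This is slender evidence and concerns a different reagent, but it justifies a pilot.

Please protect a small portion in dry DMF at 0.3 M, with 2 equivalents of DIPEA and 3 of SEM chloride, for about 3 hours. The ethoxymethyl reagent gives around 4:1 O:N this way, but measure your own ratio. The O-isomer's acetal carbon should lie near 90 ppm, and the N-isomer's in the 70s. Once the purified O-isomer has added to one ketone, scale up and book duplicates.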